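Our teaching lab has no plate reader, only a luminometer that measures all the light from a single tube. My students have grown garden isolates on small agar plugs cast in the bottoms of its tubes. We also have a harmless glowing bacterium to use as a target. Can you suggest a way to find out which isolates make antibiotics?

Your first instinct may be to cap each plug with target cells in agar. Your instrument sums everything, though, so a luminous collar beyond the antibiotic's reach could conceal killing in the center. Suspend the target in broth, add equal volumes, and measure after 24 to 48 hours. Competition makes partial fading unreliable. Measure several tubes lacking the target, add four standard deviations to their mean, and score only readings at or below that value as positive. Tubes are an extension of a microplate method, so try known producers and nonproducers first.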